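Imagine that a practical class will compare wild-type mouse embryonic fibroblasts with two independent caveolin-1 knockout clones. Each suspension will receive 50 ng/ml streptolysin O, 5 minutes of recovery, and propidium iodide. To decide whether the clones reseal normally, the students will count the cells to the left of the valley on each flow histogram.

**1. What can this count conceal?**

It includes right-shifted dim cells, which more likely than not remain slightly leaky.

**2. Which addition matters most?**

Run several doses across 50–300 ng/ml, plus no toxin, because mild wounding can hide differences.

**3. Which gate should the class use?**

Outcomes vary by laboratory, so score each file at both the valley and the no-toxin population's upper edge. If shifted cells are missed, try the edge, keeping it if it repeatedly reveals a hidden gap. If scores agree and nothing shifts, keep the valley.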